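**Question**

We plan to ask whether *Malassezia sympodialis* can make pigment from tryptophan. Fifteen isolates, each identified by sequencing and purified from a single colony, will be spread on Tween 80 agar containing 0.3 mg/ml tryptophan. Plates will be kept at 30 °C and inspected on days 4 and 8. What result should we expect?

**Model answer**

The obvious worry is misidentification among similar yeasts, but sequencing deals with that.

Less obviously, every isolate receives the same limited food. When a diet omits something needed, its consequences are easily attributed to whatever is being studied. Mouse pups separated from their mothers and weaned early look stressed on recovery gel but nearly normal on moistened chow, possibly because the gel undernourishes them.

With the agar in place of the gel, any such error would run towards pale plates, and the species would take the blame. Little browning would therefore be unsurprising, but would not establish inability.

In *M. furfur*, this agar can conceal capable producers at up to 0.5 mg/ml tryptophan, perhaps because no sulfur is added. Whether *M. sympodialis* behaves similarly needs testing. Grow the isolates on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, alongside a known *M. furfur* producer. Retest pale ones for about ten days on a glucose, salts and lipid medium containing sulfate. Tryptophan-dependent browning on either would implicate the original agar, whereas good growth without colour on both would support low pigmentation under these conditions.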